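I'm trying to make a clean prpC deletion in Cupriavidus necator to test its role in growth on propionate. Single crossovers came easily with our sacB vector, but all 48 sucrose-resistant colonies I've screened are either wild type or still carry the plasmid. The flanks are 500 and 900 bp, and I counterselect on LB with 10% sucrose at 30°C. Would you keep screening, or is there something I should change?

I'd change two things before screening more. First, start from integrants that crossed over in the 500 bp flank. Recombination favors the longer flank both going in and coming out, which restores wild type, whereas short-flank integrants tend to resolve to the deletion. Type a dozen by PCR, pairing a primer outside one flank with one just beyond the deletion junction, and take two or three forward. If none turns up, rebuild with matched flanks of about 900 bp.

Second, tighten the counterselection, since the plasmid carriers reflect leaky selection or mutated sacB. Confirm that your integrants are sucrose sensitive, grow them overnight without antibiotic, and plate dilutions on salt-free LB with 15% sucrose at 30°C. Patch about 100 colonies with and without antibiotic, then test only the sensitive ones, using primers outside both flanks.

Losing prpC shouldn't be lethal on LB, but if you still get only wild type, resolve on fructose minimal medium with sucrose, which avoids the propionyl-CoA generated from the amino acids in LB. A removable resistance cassette between the flanks is the fallback that lets you select the deletion directly.

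Keep the deletion in frame to spare the downstream genes, and don't dismiss a mutant that still grows on propionate, because C. necator has more than one methylcitrate synthase.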